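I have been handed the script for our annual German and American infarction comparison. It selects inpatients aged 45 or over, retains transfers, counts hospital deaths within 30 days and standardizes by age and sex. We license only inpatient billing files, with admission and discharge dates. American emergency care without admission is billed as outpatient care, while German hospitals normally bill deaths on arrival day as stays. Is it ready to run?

The script treats both files alike, but the files were filtered differently before reaching me. Whenever a preliminary filter takes more of the target from one group, that group looks depleted. In worm extracts made without detergent, a debris spin can pull down more of a protein in a mutant, which then seems to have less of it.

For me, the spin is the billing rule and the pellet is the Americans who die before admission. They are under 1% of cases but roughly a tenth of deaths, so the totals would look sensible while I overstated Germany's excess mortality.

It isn't ready, because one case definition penalizes the country that captures more early deaths. With emergency records I could add those deaths to numerator and denominator. Without them, I must trim both countries equally, calculating (D − D0)/(N − N0), where D is deaths, N is cases, N0 is all same-day stays and D0 is their deaths. I will use matching dates, since length of stay may be rounded up to one day. Transfers stay in, and I will present both standardized ratios, noting that trimming understates absolute mortality.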